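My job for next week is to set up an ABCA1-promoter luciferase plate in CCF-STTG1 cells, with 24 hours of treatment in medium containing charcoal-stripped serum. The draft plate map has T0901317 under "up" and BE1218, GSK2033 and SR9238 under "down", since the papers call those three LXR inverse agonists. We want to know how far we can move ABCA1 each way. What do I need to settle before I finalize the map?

The "down" column is the problem. Under these conditions BE1218 partially activates the reporter, while GSK2033 and SR9238 take it below vehicle, despite their common label and scaffold. Averaging all three would let a rise cancel part of the fall.

So I'll remove the headings and give each ligand its own concentration series. Each reading becomes 100 × (compound − vehicle)/(T0901317 maximum − vehicle). A plateau between 0 and 100 means a partial agonist, and a negative one means a suppressor.

For support, I can measure SRC1 recruitment to LXRβ by TR-FRET. BE1218 recruits it fully and the other two don't. That may be why they diverge in cells, though the link is unproven, so the cells get the deciding vote.

We care about the gene itself, which might not follow the reporter. I'll therefore treat triplicate wells for 24 hours with vehicle, T0901317 and each ligand at its working concentration, then read ABCA1 mRNA and viability. If T0901317 induces and the cells stay healthy, I'll fill in the columns by which way each ligand moves the mRNA.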